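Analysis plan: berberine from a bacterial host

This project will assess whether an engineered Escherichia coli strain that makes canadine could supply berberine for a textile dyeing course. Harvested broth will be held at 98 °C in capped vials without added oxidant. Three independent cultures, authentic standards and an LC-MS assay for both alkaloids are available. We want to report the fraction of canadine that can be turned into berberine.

The primary outcome will be net molar yield at the berberine plateau. Canadine depletion will not define completion, because its signal vanishes at the first oxidation step, long before berberine finishes forming. In yeast broth, a four-hour endpoint can understate the 36-hour product about fourfold.

Replicate vials with identical air headspace will be assayed at 0, 4, 12, 24, 36 and 48 hours. We will declare a plateau when samples at least 12 hours apart show no rise beyond replicate error, extending the series if necessary.

With S denoting molar canadine, P molar berberine and zero marking unheated broth, yield will be (P − P0)/S0. The subtraction prevents crediting heat with berberine formed during growth. Standards will extend to S0 + P0. The balance, S0 − S − (P − P0), will be reported as potential product until berberine levels off or falls.

Yields in yeast span roughly a third to 80%, and the evidence does not cover bacterial broth. We will therefore take both timing and yield from our own curves.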